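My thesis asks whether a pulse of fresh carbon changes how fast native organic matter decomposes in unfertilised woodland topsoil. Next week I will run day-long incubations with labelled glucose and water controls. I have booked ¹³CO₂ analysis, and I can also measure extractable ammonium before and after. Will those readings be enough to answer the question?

They could mislead you even about the direction. Native respiration can drop as microbes switch to glucose, while their release of organic nitrogen multiplies. Rapid uptake conceals that release from ordinary ammonium readings.

Run ¹⁵N pool dilution in companion jars for every treatment, adding ¹⁵NH₄Cl at roughly 3 mg N/kg. Determine the ammonium pool (M) and its excess enrichment (E) at 0, 4 and 24 hours. Gross production equals [(M₀ − Mₜ)/t] × ln(E₀/Eₜ)/ln(M₀/Mₜ).

Compare both fluxes with controls. Lower native CO₂ alongside higher production shows decoupling and does not justify claiming slower decomposition.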